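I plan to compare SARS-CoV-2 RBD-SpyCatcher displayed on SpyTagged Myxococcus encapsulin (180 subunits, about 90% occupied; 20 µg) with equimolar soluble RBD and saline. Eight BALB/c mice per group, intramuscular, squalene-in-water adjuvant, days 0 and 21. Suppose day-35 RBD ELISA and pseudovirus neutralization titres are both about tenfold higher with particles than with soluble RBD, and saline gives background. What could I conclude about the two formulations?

I first want to know what differs between the two injections besides multivalent display. The RBD dose, adjuvant, route and schedule are matched, provided the equimolar calculation counts the RBD actually coupled, at roughly 160 copies per cage. Overlooking the 90% occupancy would shift the dose by only about a tenth, which is far too little to explain tenfold titres.

The particles also bring encapsulin and SpyCatcher, so I wonder whether these foreign proteins could draw the response away from RBD. They will probably raise antibodies of their own. However, competition would lower the particle group's RBD titres, so it could not create the advantage. Nor should those antibodies inflate the readout if the ELISA uses RBD without SpyCatcher or shared tags. The pseudovirus carries neither bacterial protein, and its matching tenfold rise tells me the extra binding reflects functional antibody.

I would also consider endotoxin if the cages were made in E. coli, because it would accompany only the particles and would not cancel against soluble RBD or saline. Heavy contamination could add adjuvant activity, so I would measure it in the batch. With reasonably clean protein and a strong emulsion adjuvant already in both groups, though, I doubt it would account for much of this gap. Repetitive display and added T-cell help are well-understood reasons for a small, weakly immunogenic antigen to improve this much.

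I would conclude that, at this dose and schedule in BALB/c mice, the particle formulation is more immunogenic than soluble RBD, giving about tenfold more binding and neutralizing antibody two weeks after the boost. The parallel increases suggest more antibody with broadly similar neutralizing activity per unit of binding. The benefit belongs to the whole formulation, including valency, size and carrier-derived help, while durability, variant breadth and protection would need their own measurements.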